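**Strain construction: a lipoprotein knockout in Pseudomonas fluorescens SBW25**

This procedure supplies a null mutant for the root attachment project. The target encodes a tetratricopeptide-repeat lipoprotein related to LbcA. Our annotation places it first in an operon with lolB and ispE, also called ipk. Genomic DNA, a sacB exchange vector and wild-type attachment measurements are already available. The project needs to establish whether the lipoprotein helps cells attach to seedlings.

1. Choose a marked replacement, because lolB and ispE are essential. Even an in-frame deletion may lower their expression enough that only wild type survives counterselection. The matching P. aeruginosa locus accepts a co-oriented gentamicin cassette, but neither the reversed cassette nor an in-frame deletion.
2. Replace the coding region with aacC1 and its own promoter, transcribed toward lolB, so that transcription can continue into the essential genes. Exclude trailing terminators and omega interposons, which would block it.
3. Keep the ribosome-binding site and start codon of lolB, including any overlap, so that it is still translated.
4. Resolve integrants on sucrose with gentamicin, which kills wild-type revertants.
5. Verify that the vector and all intact target copies are gone, because single crossovers are resistant too.
6. Never excise the cassette, since its promoter may be keeping the strain alive.
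7. Measure lolB and ispE transcripts against wild type. The precedent covers one strain of another species, and the promoter explanation is unproven.
8. Require the target alone, supplied in trans, to reverse any attachment defect, since altered neighbors could also change the cell surface.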